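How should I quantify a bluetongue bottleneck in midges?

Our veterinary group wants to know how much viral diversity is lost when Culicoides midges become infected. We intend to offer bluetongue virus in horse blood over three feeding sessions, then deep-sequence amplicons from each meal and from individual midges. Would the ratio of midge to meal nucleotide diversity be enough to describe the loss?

Inspect the denominator before you take the ratio. Chikungunya virus in sheep blood can show a batch-specific excess of low-frequency G>U calls, which lifts nucleotide diversity about three- to fourfold and is missing from mosquitoes sampled twelve days later. Whether bluetongue in horse blood does this is an open question, but inflation on that scale would make unchanged diversity look like a loss of two-thirds or more.

Match read depth across your three meals and the midges run with them. Orient every segment to its coding strand, keep all kinds of base change, and work out how frequent each of the twelve substitutions is in each sample. Look for a meal in which G>U rises well above its level in the other samples.

For such a meal, the options are still untested. Start with an unaffected meal from the same stock, or with stock that clears this check. Otherwise, try masking G>U in the affected frequency range in meals and midges, accepting that real variants go too, and believe only what the masked and unmasked ratios both support.

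Where G>U is uniformly low, use your ratio as planned.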